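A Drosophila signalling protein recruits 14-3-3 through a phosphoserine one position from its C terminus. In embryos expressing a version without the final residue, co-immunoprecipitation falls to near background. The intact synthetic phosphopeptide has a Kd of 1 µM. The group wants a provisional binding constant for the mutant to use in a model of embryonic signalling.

Only the phosphorylated fraction, f, binds, so excess partner at concentration P gives occupancy f × P/(Kd + P). When P is well below Kd, this approaches fP/Kd. Threefold less phosphorylation and tenfold weaker binding would thus cut the signal thirtyfold, and blaming affinity alone would inflate Kd. Since this deletion can affect both terms, scale from the parent instead, giving about 3 to 25 µM, possibly tighter than a functional relative. That range is borrowed from very few tails, so titrate the mutant phosphopeptide and measure f separately on phosphate-affinity gels.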